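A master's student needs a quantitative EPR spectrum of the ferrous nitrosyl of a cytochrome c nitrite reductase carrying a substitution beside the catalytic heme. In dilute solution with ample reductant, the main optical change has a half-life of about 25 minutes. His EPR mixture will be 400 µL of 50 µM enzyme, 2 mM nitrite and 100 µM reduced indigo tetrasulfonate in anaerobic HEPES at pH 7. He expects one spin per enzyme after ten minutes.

Why might this mixture fall short however long he waits?

Such variants can slowly lose NO. Ample reductant replaces the lost nitrosyl, but two equivalents are soon spent on turnover. He should expect perhaps a third to a half of the possible signal.

Which change matters most?

He should supply excess NO after reduction, which pushes the binding equilibrium toward the nitrosyl. After 30 minutes, he should add 30 µL of 20 mM diethylamine NONOate, prepared anaerobically in NaOH at pH 11 or above. This provides 30 equivalents of donor, which liberates NO at neutral pH. The dose is not optimized, so he should count spins against Cu-EDTA in matched samples frozen with and without it, correcting for dilution.

When should he freeze?

He should leave the tube capped for about another hour. The completed fraction of the slow phase is 1 − 2^(−t/t½), or roughly a quarter at ten minutes and over nine tenths at ninety. The likely, though unproven, explanation is that gradual loss of the proximal ligand pulls an unfavorable reduction forward.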